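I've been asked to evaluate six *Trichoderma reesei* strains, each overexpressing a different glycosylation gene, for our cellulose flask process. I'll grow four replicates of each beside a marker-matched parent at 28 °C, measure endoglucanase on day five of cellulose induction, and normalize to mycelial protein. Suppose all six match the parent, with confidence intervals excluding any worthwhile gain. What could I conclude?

I'd be drawing a negative from a single condition, which is risky if that condition never stretches the altered machinery. Human cells short of one export protein look almost normal until they carry plenty of cargo, probably because a relative covers light duty.

Glycosylation libraries can mislead that way too. As 13-hour germlings they may be indistinguishable from the parent, probably because little is being secreted, whereas sorting protoplasts after 72 hours of induction recovers improved clones.

But the concealment needs a measurement made before the heavy work starts. Mine comes after five days on cellulose, and it measures accumulated enzyme in the very process we care about. There's no missing load to add.

So I could take the result at face value: these six strains offer no worthwhile gain in this process. I'll run the flasks as planned and, if they match, report that and keep the parent.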